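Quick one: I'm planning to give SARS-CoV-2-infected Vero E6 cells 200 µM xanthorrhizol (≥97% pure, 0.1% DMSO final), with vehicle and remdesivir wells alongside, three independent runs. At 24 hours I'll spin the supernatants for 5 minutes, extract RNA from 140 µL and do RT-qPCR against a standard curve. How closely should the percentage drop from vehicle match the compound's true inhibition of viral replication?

The dose is what I'd look at hardest. Xanthorrhizol is a lipophilic phenol that disturbs membranes and mitochondria, and it commonly kills cultured mammalian cells at a few tens of micromolar. Your 200 µM, about 44 µg/mL, is roughly three to ten times that range. Serum binding and Vero E6 efflux may help, but low-serum infection medium offers little protection.

Timing makes this matter. A replication cycle takes roughly 8 hours, so most RNA at 24 hours comes from later rounds of production, while injury at this dose could begin within a few hours. Losing 90% of functioning cells early could give a drop of 90% or more with no antiviral action. RNA leaking from lysed cells survives the spin and pushes the other way, but is unlikely to replace that lost amplification. Neither vehicle nor remdesivir wells would expose this.

I wouldn't expect a close match. You will probably see a large drop that substantially overstates specific inhibition because the host cells are dying. Run a dilution series, roughly 1 to 200 µM, alongside uninfected viability wells with the same serum, density and exposure time. Interpret RNA reductions only where viability stays above about 90%, and report EC50 beside CC50.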